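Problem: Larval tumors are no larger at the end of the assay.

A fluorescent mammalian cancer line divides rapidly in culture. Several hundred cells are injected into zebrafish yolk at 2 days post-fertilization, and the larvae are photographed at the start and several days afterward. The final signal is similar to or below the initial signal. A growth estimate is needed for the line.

Run a daily imaging pilot in the yolk and a second site, such as the perivitelline space, with cells and temperature matched. Yolk burden may climb, level off, or fade even when a line grows well elsewhere. Laboratories disagree on the pattern, so verify it locally.

Endpoints can also conceal temporary growth. At 31 °C, B16 mouse melanoma can reach roughly twice its initial burden, depending on culture history, before dropping suddenly at 5 to 6 days post-fertilization.

Define B as projected area × mean fluorescence, summed over every deposit, and calibrate it with known cell numbers. Plot 100 × B(t)/B(0), showing both larval age and elapsed days.

- If only the second site supports growth, use it, and follow it to your intended endpoint because later loss remains possible.
- If no peak appears, report B(final)/B(0).
- If a peak appears, fix that day and report B(peak)/B(0) and B(final)/B(peak).
- If burden drops, compare a tolerated dexamethasone dose with vehicle. The drug prevents the B16 drop, suggesting an immune cause. If it fails here, examine drug effectiveness, larval health, and reporter loss.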